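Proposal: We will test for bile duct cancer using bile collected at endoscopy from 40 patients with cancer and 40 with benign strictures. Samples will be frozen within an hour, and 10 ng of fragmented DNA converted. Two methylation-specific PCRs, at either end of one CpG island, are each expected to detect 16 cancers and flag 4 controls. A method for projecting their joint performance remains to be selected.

Review: The projection hinges on whether two measurements of one feature use the same molecules. When the material is sparse and broken up, they may not, and each can catch samples that the other misses.

Here the island's ends will often lie on different fragments. Treating the assays as duplicates could thus make the test appear both less sensitive and more specific than it is. In low-input urine DNA, such pairs often detect substantially different patients, probably through sampling. I suspect the same of bile, although abundant tumor DNA would increase the overlap.

I recommend starting from independence, a + b − ab/N, for counts a and b among N patients. This gives about 26 cancers. Provisionally keep 70% of the gain over one assay, as for urine, and project 23. Apply this to the benign group too, where false positives would rise from 4 to 6 or 7. Add a pilot on real bile, scoring either assay as positive, to measure both gains, and retain the second assay only if the cancers justify the false alarms.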